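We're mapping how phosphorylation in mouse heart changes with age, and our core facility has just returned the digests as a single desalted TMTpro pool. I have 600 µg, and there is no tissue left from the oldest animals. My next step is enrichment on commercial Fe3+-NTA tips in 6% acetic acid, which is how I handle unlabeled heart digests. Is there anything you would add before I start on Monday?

Hold back most of that pool and test a gentler loading solution first. TMT labeling can make phosphopeptides wash through Fe3+-NTA at an acid strength that suits unlabeled digests. You could lose sites without noticing, because young and old channels would drop in proportion.

Take two equal small aliquots. Run one your normal way. For the other, use 0.5% acetic acid without acetonitrile, at approximately pH 3, both to prepare the tip and to dissolve the sample. Keep the washing and elution identical, and catch everything that comes through.

Dry and desalt each tip's unbound material and washes, and give them a second pass in the 0.5% solution. For each phosphopeptide, estimate recovery as first-pass area ÷ (first-pass area + second-pass area). The answer will run high, as some material may evade both passes. Also look at identifications, specificity and the precursor areas of peptides common to both aliquots.

I expect the weaker acid to retain more, but that expectation comes from six-plex TMT, human cells and homemade tips. Let your aliquots decide how you load the rest.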